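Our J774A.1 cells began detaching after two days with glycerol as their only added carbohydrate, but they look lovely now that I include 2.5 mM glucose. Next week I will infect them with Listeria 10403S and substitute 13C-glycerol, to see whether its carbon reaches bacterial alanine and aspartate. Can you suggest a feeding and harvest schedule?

Remove glucose completely at infection, having grown the cells in ordinary medium until then. Wash, add glucose-free RPMI containing 20 mM [U-13C3]glycerol and 2 mM glutamine, and keep any replacement medium glucose-free. Harvest about six hours later, relying on that short exposure to limit damage. Your supplement keeps cells healthy, but can erase labelling in host and bacteria alike, making Listeria seem unable to use glycerol. Measure host amino acids separately to verify delivery. The evidence is slim, so compare labelling and viability with one supplemented dish.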